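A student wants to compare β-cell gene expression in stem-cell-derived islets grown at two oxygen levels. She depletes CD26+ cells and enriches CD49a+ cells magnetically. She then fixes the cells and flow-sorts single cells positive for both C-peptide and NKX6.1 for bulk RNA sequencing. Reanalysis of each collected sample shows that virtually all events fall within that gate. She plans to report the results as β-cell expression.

**When do δ cells complicate such experiments?** They can accompany β cells when CD26 depletion and CD49a capture are the only selection. Laboratories' experiences differ, so check bead-only preparations by staining for insulin and somatostatin.

**Does that apply to her samples?** It does not. Her final sort required C-peptide and NKX6.1 in each cell, which excludes insulin-negative δ cells regardless of what the beads captured.

**How should she proceed?** She should report purity from her reanalysis, compare the oxygen levels as usual, and interpret the results as β-cell expression.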